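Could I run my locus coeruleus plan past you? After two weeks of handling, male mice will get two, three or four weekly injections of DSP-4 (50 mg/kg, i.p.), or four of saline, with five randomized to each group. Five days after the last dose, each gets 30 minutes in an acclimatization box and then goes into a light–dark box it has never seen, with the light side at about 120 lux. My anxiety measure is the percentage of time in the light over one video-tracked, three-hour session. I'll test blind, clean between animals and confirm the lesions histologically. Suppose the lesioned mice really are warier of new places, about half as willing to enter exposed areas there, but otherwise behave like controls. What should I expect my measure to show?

The light–dark box works by setting a mouse's urge to explore against its wariness of a bright, unfamiliar space. That conflict is strongest in the first few minutes, which is why the test usually lasts five or ten. As the box becomes familiar, exploration fades, and the mouse's position mostly reflects where it likes to groom and rest, usually the dark side. Your acclimatization period is in a different box, so the novelty should be intact at the start, but it won't last three hours.

Now, your lesioned mice differ only while the place is new, so let me try some rough numbers. Say controls spend 30% of the first 15 minutes in the light and lesioned mice spend 15%. That is 4.5 minutes against 2.25. If both then spend 15% of the remaining 165 minutes there, the session totals are about 16% and 15%. A twofold effect has become a gap of little more than one percentage point. Even if the wariness lasted a full half hour, you'd get only two or three points.

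Could five mice per group resolve that? I very much doubt it. A single ten-minute rest on the light side moves an animal's score by more than five points. The difference would have to persist through much of the session to survive, and wariness of novelty shouldn't do that.

So I'd expect all four groups to look about the same, with no convincing trend across the number of injections, even though the effect is real and the histology confirms the lesions.

I'd specify now that the primary measure is time in the light during the first five or ten minutes, supported by latency to enter the light and the number of entries. You can keep the long recording and plot it in bins, where you should see an early gap that closes as the mice habituate.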